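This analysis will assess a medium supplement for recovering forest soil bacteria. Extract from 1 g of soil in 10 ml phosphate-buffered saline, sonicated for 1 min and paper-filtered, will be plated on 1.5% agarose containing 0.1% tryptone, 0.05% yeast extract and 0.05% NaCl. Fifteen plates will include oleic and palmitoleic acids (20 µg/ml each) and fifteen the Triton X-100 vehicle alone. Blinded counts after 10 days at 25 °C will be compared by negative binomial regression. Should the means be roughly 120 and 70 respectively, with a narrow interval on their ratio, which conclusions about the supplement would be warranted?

I want to know what, apart from the fatty acids, could separate these plates. Sonication releases cells but injures some, saline can stress soil organisms, and paper retains filaments and particle-bound cells. The dilute nutrients, agarose and ten-day incubation select further. Those effects may be large, but both arms share them, so they define which bacteria are being tested without creating the difference.

Triton X-100 is not inert either, since it damages membranes and inhibits some soil bacteria. Having it in both arms controls for its direct effect, although fatty acids might soften its action by forming mixed micelles. Together they come to roughly 0.15 mM, so this would be minor against 0.1% Triton, about 1.6 mM, and more plausible near 0.01%. To explain the whole gap, Triton would have to suppress at least 40 percent of colonies, and a partial fall in free detergent would have to restore fifty per plate. I would not assume that, but I would name the vehicle as the comparator.

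Could the fatty acids simply be food, or form specks that get counted? They add 40 µg/ml to about 1,500 µg/ml of tryptone and yeast extract, so bulk carbon is a poor explanation for 70 percent more colonies. At this level, dispersed in detergent, they are also unlikely to form deposits resembling colonies.

I would conclude that the oleic and palmitoleic acid mixture raises colony recovery from this extract about 1.7-fold over vehicle under these conditions. The narrow interval describes plating precision for one extract, so extending the result to forest soils generally needs independent samples. The counts do not show which acid is responsible, how it acts, or whether the extra colonies are new or previously uncultured taxa, which would need sequencing. A further claim that the supplement outperforms detergent-free medium would need plates of that medium alongside.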